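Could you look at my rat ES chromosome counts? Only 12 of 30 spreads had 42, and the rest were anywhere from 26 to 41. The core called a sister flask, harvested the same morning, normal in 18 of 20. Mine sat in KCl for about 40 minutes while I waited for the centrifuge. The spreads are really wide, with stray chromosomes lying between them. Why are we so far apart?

Your preparation is almost certainly the cause. Forty minutes in KCl probably overswelled the cells, so they burst and scattered chromosomes. That explains the strays and why every abnormal count is below 42, whereas a real aneuploid clone would cluster around one number. Trust the core's 18 of 20 and keep using the line.

Next time, secure the centrifuge first and give the cells 10 to 15 minutes in 0.075 M KCl at 37°C. Add a few drops of fresh 3:1 methanol and acetic acid before spinning to stop the swelling, then resuspend gently. If spreads remain wide, shorten the KCl step and dry the slides faster.

Count only distinct, roughly circular spreads with no strays nearby. If good spreads cluster at 41, send that flask to the core.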